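When does getting the same answer twice count for little? Geneticists testing for faint traces of interbreeding can find support in several trios of species, then lose it on analysing all the species together. Sequences that mix parental copies are one possible reason.

Immunologists can remeasure stored rabbit antibodies and recover their potency against a parasite, yet obtain a different potency from freshly vaccinated animals. The cause is unknown. In each case, the check preserves a choice that matters: the reduced analysis, or the cohort.

**Exercise**

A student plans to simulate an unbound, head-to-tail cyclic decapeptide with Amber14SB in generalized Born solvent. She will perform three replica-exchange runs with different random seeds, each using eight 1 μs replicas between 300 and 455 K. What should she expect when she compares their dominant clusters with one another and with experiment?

**Solution**

Only the seeds change, so the spread between runs omits errors belonging to the protocol. The runs correspond to the species trios or remeasured antibodies, and a new protocol to the full analysis or fresh cohort. They may well agree closely and still miss experiment. Whether this particular ring will do so cannot be foretold.

Ring closure can make escape from a basin depend on neighbouring ψ angles flipping together, and Amber14SB repeats can share that trap even at 455 K. A unanimous miss therefore does not implicate the solvent. She should separately test a hotter ladder, simulated tempering and Amber96 ψ parameters. Loss of the cluster at 300 K with the hotter ladder would point to trapping. For prediction, she should pool equal frame counts from both force fields under both samplers and choose the largest cluster, as the native basin is the likeliest to recur.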